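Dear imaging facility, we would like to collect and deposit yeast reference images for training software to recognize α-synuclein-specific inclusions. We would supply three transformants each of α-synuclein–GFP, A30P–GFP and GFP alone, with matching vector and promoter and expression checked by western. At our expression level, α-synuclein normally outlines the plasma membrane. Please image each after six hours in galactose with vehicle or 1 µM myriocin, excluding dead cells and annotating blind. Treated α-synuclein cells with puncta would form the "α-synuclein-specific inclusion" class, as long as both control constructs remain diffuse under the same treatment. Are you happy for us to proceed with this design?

Matching vectors and checking expression address differences in protein abundance, three transformants guard against an odd clone, and excluding dead cells and annotating blind remove two common sources of false puncta. GFP alone also tells you whether treatment makes the tag itself cluster.

What matters for the class label is where each protein starts. Your α-synuclein sits on the plasma membrane, whereas GFP is cytosolic, and A30P, which binds membranes poorly, is largely cytosolic in yeast too. Myriocin blocks sphingolipid synthesis, so it changes the very membrane that only your test protein occupies. If that produces invaginations, lipid clusters or internal membrane accumulations, α-synuclein could appear punctate simply by coating them, as might an unrelated membrane-binding protein. Both controls would stay diffuse, and your criterion would be met without anything specific to α-synuclein having happened.

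The puncta could still be real inclusions, but these controls would look the same either way. Vehicle images only establish that the drug is responsible, and blinding cannot correct the class definition. Once deposited, a mistaken label could teach other people's software to call membrane remodeling an α-synuclein inclusion, so this is worth settling first.

Please add one control, an unrelated peripheral plasma membrane protein such as the phosphatidylserine probe GFP–Lact-C2, which likewise binds anionic lipid on the cytoplasmic face. Use the same vector and promoter, with comparable membrane fluorescence, in cells without α-synuclein, since true inclusions contain vesicles and could recruit the probe. We would image three transformants alongside the others under both treatments.

If the probe keeps a smooth outline while α-synuclein forms puncta, general membrane rearrangement becomes much less likely, and your label is reasonable as an imaging category. If it forms similar puncta, we would deposit the images as "myriocin-induced puncta of membrane-associated proteins" and keep them out of the α-synuclein-specific class. We are happy to proceed once that fourth construct is included.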